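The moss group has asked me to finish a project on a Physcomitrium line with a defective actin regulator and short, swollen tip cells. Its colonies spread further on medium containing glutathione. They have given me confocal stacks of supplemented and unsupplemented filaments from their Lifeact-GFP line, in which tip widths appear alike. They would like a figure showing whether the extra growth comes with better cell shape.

Before drawing anything, I need to see this mutant without its reporter. Lifeact binds actin and can change its turnover, so both sets of filaments might already be partly corrected. I know of evidence for such masking only in one fission yeast mutant, which makes it something to test in moss.

I will grow wild type and mutant, each untagged and tagged, on both media. Using calcofluor outlines, I will measure width at a fixed distance behind the tip and record growth on the same plates. For each independent culture set, unsupplemented minus supplemented width gives rescue. Untagged rescue minus tagged rescue gives masking, with a confidence interval across sets. If the tag moves the starting width or the response, my figure will use untagged plants, with phalloidin for actin.

Next I would knock out a glutathione-degrading enzyme and run twofold dilutions. A greater dose requirement would suggest nutrition, while enhanced rescue would suggest the intact molecule. No shift would leave it open. I would image that knockout both treated and untreated, since it might alter shape itself.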